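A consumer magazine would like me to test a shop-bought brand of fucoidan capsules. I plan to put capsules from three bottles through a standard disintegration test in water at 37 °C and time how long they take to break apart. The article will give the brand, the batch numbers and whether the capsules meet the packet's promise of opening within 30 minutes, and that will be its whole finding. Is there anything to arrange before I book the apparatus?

The word "fucoidan" makes me think briefly about identity. One research powder sold under that name has a credible molecular weight and carbohydrate infrared bands, yet no detectable fucose and next to no sulfur. If I were attributing a property to fucoidan, or vouching for the ingredient, I would need sugar and sulfate analyses first.

This article does neither. Its subject is the capsule as a shopper receives it, and the time that capsule takes to open is a valid result whatever the filling turns out to be. No sugar profile could alter the stopwatch reading, so the ordinary procedure is all I need.

I'll record the batch numbers and expiry dates, bring the bath to 37 °C and test six intact capsules from each bottle. I'll note each time using the same endpoint and count how many meet the 30-minute promise. In my report, I'll refer to the samples by brand and batch, so that the finding stays attached to the product tested.

I'll book the apparatus and run the test as planned.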